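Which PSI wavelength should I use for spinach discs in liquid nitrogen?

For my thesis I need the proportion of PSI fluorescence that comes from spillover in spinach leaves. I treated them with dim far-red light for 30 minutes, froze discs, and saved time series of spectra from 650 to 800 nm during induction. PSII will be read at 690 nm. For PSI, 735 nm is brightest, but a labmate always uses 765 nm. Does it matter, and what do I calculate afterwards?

Plot R = Fv/Fm against wavelength from 730 to 780 nm, and read PSI wherever R is lowest. Expect a valley around 750 nm.

PSII's Fv/Fm is roughly 0.8 against PSI's 0.2, so any direct PSII light lifts R and passes for spillover. It is present under the 735 nm peak, and it trails off so gradually that it gains ground again by 765 nm as PSI fades.

Even the valley needs correcting, and an overlooked share of 15% adds about 0.1 to the answer. Use your Fm spectrum to write that share as γ(λ) = (a + bλ)/Fm(λ). Have a least-squares solver find a, b and the pure PSI ratio RI in:

R(λ) = γ(λ)R690 + [1 − γ(λ)]RI

The solution should recreate the valley, with RI beneath all your readings and γ between zero and R/R690. Your proportion is then S = (R/R690 − γ)/(1 − γ), evaluated at the minimum.

Quote S across γ = 0–0.20 as well, because γ comes from a model. Few species have been examined, so favour your own minimum over the nominal 750 nm.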